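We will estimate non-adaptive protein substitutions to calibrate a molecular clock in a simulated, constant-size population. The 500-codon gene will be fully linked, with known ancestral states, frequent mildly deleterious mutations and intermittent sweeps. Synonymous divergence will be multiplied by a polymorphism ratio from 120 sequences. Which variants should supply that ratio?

Any selection of variants makes a part stand for the whole. That fails when the property governing exclusion also marks out something you need. Particles of the immune protein BAFF, coated with receptor, precipitate on ice for unknown reasons, so routinely keeping the supernatant throws away the complex.

The customary 15–75% window would discard something valuable too. Sweeps fix linked deleterious mutations, and high-frequency variants carry that signal. Omitting them tends to undercount your non-adaptive substitutions and credit them to adaptation. Choose the window by diagnosis:

1. Bin unfixed variants as low (below 15%), medium (15–75%) or high. Calculate R = non-synonymous/(synonymous + 1).
2. Average i × the number of variants found in i sequences across each bin, including zeros, giving WA (non-synonymous) and WS (synonymous).
3. Bootstrap whole sequences for D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all).
4. Strongly negative D2 without positive D3 indicates background selection, and neither window is dependable.
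5. Otherwise, clearly positive D1 favours hitchhiking, so pool medium and high. Near-zero D1, negative D2 and positive D3 indicate clonal interference, so use medium alone.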